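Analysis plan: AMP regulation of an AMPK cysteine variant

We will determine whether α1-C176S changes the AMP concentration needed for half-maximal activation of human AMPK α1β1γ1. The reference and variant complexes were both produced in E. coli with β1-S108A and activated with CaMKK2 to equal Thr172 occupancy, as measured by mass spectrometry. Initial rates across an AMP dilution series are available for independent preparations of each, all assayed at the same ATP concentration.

We will fit an activation curve to each preparation and compare the fitted parameters directly between constructs. After subtracting no-enzyme blanks, we will use v = v0 + (vmax − v0) × [AMP] / (EC50 + [AMP]), where v0 is the rate without AMP and vmax is the plateau rate. Residuals will be inspected for poor fit, including inhibition at high AMP.

The primary result will be the difference in mean log EC50, reported as a ratio with a 95% confidence interval. Fold activation, vmax/v0, will be secondary. Independent preparations will serve as the replicates.

A direct comparison can mislead when the complexes contain native β1. In that case, the enzyme retaining Cys176 autophosphorylates Ser108 during bacterial expression while C176S does not, which changes their responses to drugs such as A-769662. Both of our complexes have alanine at position 108, so neither can carry that phosphate, and their Thr172 occupancy is equal. No further treatment or adjustment is needed. A reproducible shift will be attributed to C176S within the S108A background.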